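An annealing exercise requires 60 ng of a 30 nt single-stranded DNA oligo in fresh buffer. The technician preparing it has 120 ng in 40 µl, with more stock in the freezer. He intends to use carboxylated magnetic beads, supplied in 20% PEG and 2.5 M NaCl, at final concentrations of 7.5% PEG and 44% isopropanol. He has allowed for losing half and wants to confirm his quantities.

Will he get 60 ng? No. Although 44% sounds generous, a strand this short barely binds, and he should expect to lose over nine-tenths.

How should he change the mixture? He should raise isopropanol to 54.5% while holding PEG constant. The total becomes 40/(0.625 − 0.545) = 500 µl, including 187.5 µl of beads and 272.5 µl of isopropanol.

Is his input then sufficient? It probably is. Dividing 60 ng by a recovery of roughly 0.6 gives 100 ng. Bead formulations may differ, so he should compare input and eluate by fluorometry.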